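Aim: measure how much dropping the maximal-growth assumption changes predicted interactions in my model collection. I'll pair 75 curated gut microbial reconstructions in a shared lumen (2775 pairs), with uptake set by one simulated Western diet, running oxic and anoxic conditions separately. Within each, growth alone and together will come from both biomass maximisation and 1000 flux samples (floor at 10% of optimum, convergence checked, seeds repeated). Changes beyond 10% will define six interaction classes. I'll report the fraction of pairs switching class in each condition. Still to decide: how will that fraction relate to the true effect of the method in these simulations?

A modelled microbe experiences no waits, transfers or gradual depletion. It sits at steady state under fixed uptake limits, alone or with a partner, so it cannot drift out of the intended condition before measurement. What changes between methods is whether it must grow maximally or may occupy any feasible state above the floor.

Its diet certainly shapes whether it competes or cross-feeds, so nutrients might seem an alternative explanation for class switches. However, each pair receives the same diet and oxygen setting under both methods. A constant input cannot produce the difference by itself. Another diet could give a different fraction, but that limits generalisation without biasing this comparison.

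Under sampling, the organism will usually grow well below its optimum, often near the floor, because most of the feasible space lies there. That is part of the effect being measured, and comparing sampled growth together with sampled growth alone keeps the baseline consistent.

Numerical ambiguity could also move pairs across a 10% boundary. With converged chains and repeated seeds, sampling error should affect only borderline pairs. Maximisation can allow several equally optimal divisions of growth between partners, so the rule selecting one belongs in the definition of that method.

The reported fraction should therefore closely match the true effect of changing method in these simulations, apart from a little threshold noise. It applies separately to each oxygen condition, for this diet, growth floor, optimisation rule and classification threshold.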